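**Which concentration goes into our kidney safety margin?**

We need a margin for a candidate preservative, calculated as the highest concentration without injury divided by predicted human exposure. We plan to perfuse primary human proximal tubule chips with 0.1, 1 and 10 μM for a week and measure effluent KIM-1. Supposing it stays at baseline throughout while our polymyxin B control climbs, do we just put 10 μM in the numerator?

**Best answer:** You would first need to see whether the cells survived. In Nortis chips with primary cells, C14 benzalkonium chloride can kill without clearly raising KIM-1, even while polymyxin B raises it. Your preservative may behave differently, but the control cannot tell you that, and missed death would inflate your margin. Get the numerator this way.

1. Run all doses alongside vehicle and 1 μM polymyxin B, with chips as the replicates. Collect effluent daily for KIM-1.

2. At the endpoint, stain those same chips at every dose. Perfuse the lumen with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 in PBS with calcium and magnesium, at 5 μL/min for 20 minutes. Incubate for 10 minutes at 37 °C.

3. Count nuclei and dead cells in at least three random regions per tubule. Percent viability is 100 × (nuclei − dead cells) / nuclei.

4. Compare total nuclei with vehicle. Detached cells escape staining, so a tubule that has lost much of its lining can still show excellent viability.

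5. Measure parent compound and metabolites in inlet medium and effluent by LC–MS/MS, and run a cell-free chip to estimate losses to the device. The concentration you prepare may exceed what reaches the cells.

6. If cells die or disappear without a KIM-1 rise, trust the counts and score that dose as injurious. Spike KIM-1 into the effluent to test assay recovery.

The counting matters most, because it could move your numerator by whole dose steps. Describe the result as a chip-based margin, since injury in chips does not establish harm in people. Use the highest concentration at which exposure is confirmed and neither KIM-1 nor the counts show injury, at that dose or any below it.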